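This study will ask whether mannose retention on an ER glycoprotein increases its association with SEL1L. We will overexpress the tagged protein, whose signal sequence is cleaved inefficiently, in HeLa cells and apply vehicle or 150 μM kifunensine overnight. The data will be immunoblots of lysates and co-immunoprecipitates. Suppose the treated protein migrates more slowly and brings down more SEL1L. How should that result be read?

Linking the extra binding to mannose assumes that the slower form differs only in its glycans. We will test that assumption before interpreting the pull-downs.

Retained mannose is our first expectation. However, overexpressed human EDEM1 in 293-derived cells can keep an upward shift after N-glycan removal when kifunensine treatment is long and the dose high. Whether our protein does so is unknown, but its inefficient signal cleavage and our dosing make the check worthwhile.

We will denature vehicle and treated lysates and incubate each with and without PNGase F under the manufacturer's conditions. The four samples will share one gel, with the digests in neighbouring lanes and matched for target protein. Any remaining separation will prompt a repeat with more enzyme or a longer digestion. Finding more Man9 among released glycans will not replace this comparison, because it shows that mannose is retained without showing that nothing else changed.

Association will be calculated as recovered SEL1L divided by recovered bait, with all bait forms summed. Total bait abundance will also be measured across all forms, which requires no digest.

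If a gap survives complete digestion, we will leave its cause open. An uncleaved signal sequence and a modification resistant to PNGase F are both possible. Should the binding model depend on which is present, we will try N-terminal mass spectrometry first, and we will name the signal sequence only on direct evidence.

The digested lanes will determine our wording. If they co-migrate, we will assign the shift to N-glycans and report the increased association as consistent with a mannose effect, though not proof of one. If they remain apart, we will report that kifunensine increases association and also changes the bait beyond its N-glycan mannose, and we will not attribute the binding to mannose alone.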